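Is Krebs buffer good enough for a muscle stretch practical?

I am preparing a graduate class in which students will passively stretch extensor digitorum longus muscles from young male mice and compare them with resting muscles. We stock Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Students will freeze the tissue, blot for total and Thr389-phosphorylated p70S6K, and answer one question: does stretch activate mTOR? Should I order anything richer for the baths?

No, your stock is fine. That buffer becomes a problem when the goal is to measure stretch-induced protein synthesis. It gives the mTOR signal without a detectable synthesis increase, so such experiments call for high-glucose DMEM and tracer incorporation.

Your students are asking only about mTOR activation. Stretch raises Thr389 phosphorylation in supplemented Krebs, and that rise depends on mTOR, so the blot answers their question. Keep the baths warm and oxygenated, use the same buffer for resting muscles, and have the class compare phosphorylated-to-total p70S6K between the groups.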